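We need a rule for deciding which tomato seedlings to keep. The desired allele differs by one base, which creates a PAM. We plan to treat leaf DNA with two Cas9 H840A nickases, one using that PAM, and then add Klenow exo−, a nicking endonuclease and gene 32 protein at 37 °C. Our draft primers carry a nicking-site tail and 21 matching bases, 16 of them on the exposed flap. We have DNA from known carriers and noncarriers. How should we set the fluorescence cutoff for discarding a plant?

Ordinarily you would accept primers on their overall melting temperature (Tm) and put the cutoff just above the noncarrier signal. With your primers, that could discard carriers too, because even the right allele may never amplify exponentially.

Bound Cas9 appears to block polymerase coming from the other site. The first strands thus lack the opposite flap sequence, leaving only five of your 21 bases able to pair. Gene 32 protein weakens this further. Fix the primers before calibrating.

1. Confirm that the guides sit on opposite strands, 100–250 bp apart, with outward PAMs. Keep the variant at a required PAM base, since mismatches two to five bases into the protospacer discriminate poorly.
2. Retain each tail and its 16 flap-binding bases, whose Tm is not critical.
3. Extend each five-base 3′ overhang inward until **the overhang alone has a nearest-neighbor Tm above 50 °C**, typically at 15–25 bases. Every later call depends on this.
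4. Draw both first strands stopping at the inner boundary of the opposite protospacer. Check that the bases each can share with the other primer meet that figure.
5. Give the DNA 15 minutes with loaded Cas9. Amplify for 90 minutes with 50 nM of each primer and 8 µM gene 32 protein, the level for genomic samples.
6. Measure the amplicon's center with capture and reporter peptide nucleic acid probes, so that primer dimers do not count as signal.
7. Run replicate carriers, including heterozygotes, alongside noncarriers and no-Cas9 controls at equal DNA input. Set the cutoff only if there is a clear gap, and retest borderline plants.
8. Discard a seedling only when that run's carrier control is positive and its own extract amplifies at a control locus.

The 50 °C rule is empirical, so try longer overhangs if carriers stay weak. Performance on badly degraded DNA is unknown, so re-extract such samples.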